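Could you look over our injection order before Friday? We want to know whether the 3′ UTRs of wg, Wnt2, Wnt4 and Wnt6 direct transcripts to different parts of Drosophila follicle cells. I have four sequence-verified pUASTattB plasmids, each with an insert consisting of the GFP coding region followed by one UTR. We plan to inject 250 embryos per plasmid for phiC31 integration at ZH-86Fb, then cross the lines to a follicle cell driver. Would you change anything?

Lines arise when injected embryos survive to breed and transmit the insertion. Untagged Wnts in pUASTattB can kill them first, probably through hsp70 leak without Gal4, which calls for an insulated backbone, although labs' results differ for Wg. Your inserts encode only GFP, so basal transcription cannot produce any Wnt ligand. Keep pUASTattB and place the order as written. Inject 250 embryos per plasmid at ZH-86Fb, check survival as you normally would, cross the adults and balance the transformants. Then bring in your driver and compare transcript localization.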